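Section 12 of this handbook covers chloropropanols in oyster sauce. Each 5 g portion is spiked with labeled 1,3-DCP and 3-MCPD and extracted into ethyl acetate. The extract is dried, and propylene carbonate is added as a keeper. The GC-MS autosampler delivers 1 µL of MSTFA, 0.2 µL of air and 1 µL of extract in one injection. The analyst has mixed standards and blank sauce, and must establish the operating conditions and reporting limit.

A reporting limit established at the customary 200–250 °C inlet setting is likely to be needlessly high, even when the calibration looks excellent.

1. Begin at 100 °C with 60 seconds splitless. Staying below MSTFA's boiling point of about 130 °C probably keeps the reagent in the liner long enough to react.

2. Heat equal volumes of standard and MSTFA for 60 minutes at 70 °C in an unpierced vial. This defines full response without losing volatile derivatives.

3. Inject four replicates at several temperatures above and below 100 °C. Findings vary among laboratories, and an overly cold inlet reacts and transfers poorly.

4. Divide raw areas by the reference area at equal injected amounts, because labeled ratios conceal losses. Select for the limiting analyte's yield and precision, expecting somewhat under half.

5. Where available, program 60 to 250 °C at 2 °C/s with 120 seconds splitless. Gradual heating can lift yields to half or better.

6. Calibrate identically against the labeled analogues to correct for partial conversion. Verify the limit with spiked sauce, and run blanks after high standards, since cool liners collect residues.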